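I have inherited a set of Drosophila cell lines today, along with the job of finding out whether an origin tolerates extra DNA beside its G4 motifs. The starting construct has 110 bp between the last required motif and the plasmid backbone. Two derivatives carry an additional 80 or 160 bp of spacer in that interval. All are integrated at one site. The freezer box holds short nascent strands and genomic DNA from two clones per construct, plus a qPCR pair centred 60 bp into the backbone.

Before thawing anything, I should work out where that pair sits. Counting from the last motif's 3′ end along the G-rich strand, I get 170, 250 and 330 bp. The spacers push my amplicon away from the expected peak, so an unharmed origin could appear to lose something like half its activity. I cannot count on strand length to smooth that out.

I need one distance for all three, and 330 bp fits. Subtracting the intervals of 110, 190 and 270 bp gives midpoints 220, 140 and 60 bp into the backbone. The inherited pair therefore serves the longest construct, and I will order two more, each within 20 bp of its target.

Different primers bring different efficiencies, so I will calibrate on each line's genomic DNA. I will normalise to a strong endogenous origin, adjusted for copy number, and check background about 5 kb away.

Evidence for the size of this effect is sparse, and I cannot assume that fly origins behave like chicken ones. I will run every pair on every clone and plot against distance. If the curves overlap, the spacers are probably tolerated. If they shift or broaden, I will not rank them from one amplicon.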